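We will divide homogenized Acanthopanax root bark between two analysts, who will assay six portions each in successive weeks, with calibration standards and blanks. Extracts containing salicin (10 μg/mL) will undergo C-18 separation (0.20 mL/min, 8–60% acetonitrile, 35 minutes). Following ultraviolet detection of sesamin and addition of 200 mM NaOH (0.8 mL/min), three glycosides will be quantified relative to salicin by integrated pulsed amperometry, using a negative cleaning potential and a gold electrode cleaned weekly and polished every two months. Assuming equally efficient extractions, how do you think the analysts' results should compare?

If the analysts disagreed despite good blanks and calibrations, the cause would have to affect extracts differently from standards, or change between calibration and measurement. Because analyst and week coincide, the electrode is the natural suspect.

Acetonitrile can adsorb on gold and suppress the amperometric response. Here, however, the fivefold dilution after NaOH addition leaves about 1.6–12% acetonitrile in 160 mM hydroxide. Each compound elutes at the same solvent composition in standards and samples, so reproducible suppression is included in its calibration. The pulsed waveform continually cleans the surface, and negative-potential cleaning limits the gold loss that causes long-term drift. A general sensitivity change also largely cancels in the ratio to salicin, while each week's standards absorb compound-specific changes.

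The less visible possibility is that bark constituents foul the electrode during a sequence, affecting late-eluting glycosides differently from salicin. To separate the analysts, this would have to shift the ratios by more than a few percent and do so differently in the two weeks. With only six portions each, identical material, continuous pulsed cleaning and weekly maintenance, that is unlikely. Any consistent matrix bias would be shared by both. Sesamin is measured upstream by ultraviolet absorption and is unaffected by electrode condition.

The two analysts should therefore obtain closely agreeing contents for all three glycosides and sesamin, roughly within a few percent and with somewhat more scatter near the quantification limit. Raw amperometric areas may differ between weeks, but the calibrated, salicin-normalized results should show no important systematic difference.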